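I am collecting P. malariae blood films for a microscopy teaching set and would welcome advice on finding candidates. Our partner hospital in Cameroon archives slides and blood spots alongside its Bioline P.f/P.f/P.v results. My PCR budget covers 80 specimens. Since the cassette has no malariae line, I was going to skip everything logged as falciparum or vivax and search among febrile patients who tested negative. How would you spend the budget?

Start with specimens that showed only T2, the falciparum pLDH band. Malariae appears usually to give exactly this pattern, as does ovale, so skipping everything logged as falciparum could discard your best candidates.

Retrieve the individual line readings, relabel the T2-only entries as malaria of unresolved species, and type them by PCR for falciparum, vivax, malariae and ovale. Call none of them falciparum beforehand.

Reports of this cross-reactivity conflict, so check the yield from a small first batch before committing the rest. Keep some reactions for negatives, which can also contain malariae.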